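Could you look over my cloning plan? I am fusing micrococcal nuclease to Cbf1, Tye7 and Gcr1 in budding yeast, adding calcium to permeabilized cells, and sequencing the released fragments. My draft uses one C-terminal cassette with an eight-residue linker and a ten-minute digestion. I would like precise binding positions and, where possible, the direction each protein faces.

Use about 33 mostly hydrophilic residues instead, including 3×FLAG between factor and nuclease. Eight residues need not sharpen cuts and can abolish them, probably when the terminus sits far from DNA. Evidence is limited, so test any shorter version beside the long one for each protein.

For direction, tag the terminus held nearest DNA. If both flanks get cut, consider the other end, because binding may still be oriented.

Call sites and orientation about 30 seconds after adding calcium, reading orientation at strong motifs (p < 0.001). Validate later, poor-motif peaks independently.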